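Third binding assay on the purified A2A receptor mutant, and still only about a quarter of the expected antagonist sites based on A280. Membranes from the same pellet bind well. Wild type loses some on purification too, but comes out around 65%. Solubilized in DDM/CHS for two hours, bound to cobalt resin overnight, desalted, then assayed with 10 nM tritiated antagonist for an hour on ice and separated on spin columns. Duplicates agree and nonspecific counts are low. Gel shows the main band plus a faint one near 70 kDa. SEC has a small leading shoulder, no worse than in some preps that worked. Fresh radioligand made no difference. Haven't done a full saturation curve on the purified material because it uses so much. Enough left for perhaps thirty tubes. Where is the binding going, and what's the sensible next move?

Most likely the mutant is unfolding in detergent. It binds in membranes, and even wild type loses sites in your protocol, so a less stable mutant would suffer more overnight. Inactive receptor can still look respectable on SEC and gels. In order, I'd consider these causes:

1. The receptor loses activity during purification. Cut solubilization to one hour and resin binding to two, keep CHS in every buffer, and add 10% glycerol and 1 to 4 mM theophylline from the membranes onward. Remove the theophylline thoroughly just before assaying.

2. The sites are there, but the assay misses them. If the Kd has risen to 15 nM in detergent, 10 nM fills only 40% of sites, enough to explain your whole gap from wild type. Incomplete equilibration on ice or dissociation on the column would also undercount. The fixes are more ligand, longer incubation and fast, cold separation.

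3. A280 overestimates the receptor. Residual imidazole or contaminants can contribute, though a faint 70 kDa band, perhaps dimer or Hsp70, can't explain this much. Check against BSA on a gel.

I'd spend eighteen tubes now, using two totals and one nonspecific per condition. Run 10, 30 and 100 nM for your usual hour, and 10 nM for three hours. Then hold a ligand-free aliquot overnight at 4 °C and assay it at 10 nM, alongside one held overnight with radioligand already present. Keep bound counts below about 10% of those added, to avoid depletion.

If binding climbs substantially with concentration or time, fix the assay and use the remaining tubes to fill out the curve. If it plateaus near 25%, the rest is probably inactive, and a further overnight drop that ligand prevents supports instability.

For the next prep, assay the solubilized material, flow-through and eluate to find where sites disappear. If the faster protocol with ligand doesn't rescue it, switch to LMNG/CHS, or enrich functional receptor on XAC antagonist resin.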